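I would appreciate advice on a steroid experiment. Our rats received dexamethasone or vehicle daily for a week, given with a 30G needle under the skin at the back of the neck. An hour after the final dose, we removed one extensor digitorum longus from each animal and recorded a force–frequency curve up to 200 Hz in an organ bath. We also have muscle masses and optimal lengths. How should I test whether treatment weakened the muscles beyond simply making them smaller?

Use the standard comparison of specific force. Needle tracks running along an isolated EDL can acutely cost it roughly 30% of its maximal force, but your doses went under the neck skin and the tested muscle was never pierced. No puncture allowance or extra control applies.

Calculate cross-sectional area as mass divided by the product of fiber length and density, using 1.06 g/cm³ and your usual fiber-to-muscle length ratio. Divide maximal force by that area. Compare steroid with vehicle using Welch's t-test and a confidence interval. Lower specific force indicates weakness beyond the loss of size.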